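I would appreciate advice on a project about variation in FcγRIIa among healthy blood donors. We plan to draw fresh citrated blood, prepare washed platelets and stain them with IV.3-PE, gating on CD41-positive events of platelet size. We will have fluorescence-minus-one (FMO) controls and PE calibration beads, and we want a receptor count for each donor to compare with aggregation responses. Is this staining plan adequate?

Yes, it is. IV.3 counts need extra care when the measured cells carry FcγRIIb. At saturation, the antibody binds that receptor on blood B cells and can inflate the FcγRIIa estimate. Results differ between labs, so for such cells you would pre-block with unlabeled 2B6 N297Q at 10 µg/mL and check the staining with and without it.

You are measuring platelets, which lack FcγRIIb. There is nothing on them for 2B6 to block, and your gate excludes stray B cells. The usual procedure applies:

1. Titrate IV.3-PE on your platelets and choose a concentration on the plateau, since staining below saturation undercounts the receptor.
2. Stain the same number of platelets from each donor under the same conditions, with a matching FMO.
3. Acquire the samples and beads at identical settings, gating on single platelets.
4. Convert the intensities to PE molecules, subtract the FMO value and allow for the conjugate's PE-to-antibody ratio.

Go ahead with saturating IV.3 and no 2B6, and use the antibodies bound per platelet as your FcγRIIa measure.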